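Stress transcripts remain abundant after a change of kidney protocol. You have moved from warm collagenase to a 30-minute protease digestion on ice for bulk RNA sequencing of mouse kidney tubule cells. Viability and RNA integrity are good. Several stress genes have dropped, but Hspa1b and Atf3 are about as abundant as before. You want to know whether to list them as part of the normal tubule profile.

Listing them now could credit the kidney with RNA that both procedures induced. Cooling dampens transcription, yet it can leave a heat shock response and provoke a response of its own. Support for this comes from a single system, and its size in kidney needs checking.

To diagnose the source, prepare replicates of three samples. Digest one with 10 mM 4-thiouridine for 30 minutes away from light. Digest another without label to check background and label-induced expression changes. For the third, label an intact mouse equally long and homogenize the kidney at once, allowing for injection stress and a different cell mixture.

Treat the RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes, then add DTT. Count T-to-C changes at base quality 20 or above, excluding sites with over 25% mismatches or under ten reads. Divide by each gene's sequenced reference Ts, and flag rates at least five standard deviations above the mean across genes.

Strong labeling only after digestion implicates the procedure. Strong labeling in intact kidney too may reflect fast turnover.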